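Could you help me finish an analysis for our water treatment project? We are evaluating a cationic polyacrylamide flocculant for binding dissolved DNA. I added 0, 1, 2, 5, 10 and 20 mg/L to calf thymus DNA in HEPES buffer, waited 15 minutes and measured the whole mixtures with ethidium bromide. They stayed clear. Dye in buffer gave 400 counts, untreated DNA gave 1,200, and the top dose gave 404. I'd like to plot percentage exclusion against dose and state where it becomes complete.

Before making that plot, run one more plate to learn what your flocculant does to ethidium when DNA is absent. Your present numbers give 99.5% exclusion only if the background stays at 400 after polymer is added.

Certain cationic polymers quench the dye. For PNIPAm-PEG-polylysine carriers, the loss can approach a quarter, although that is an early estimate with no established mechanism. Your material could quench more, less or not at all. Purely as an illustration, a background of 300 would leave 104 counts of DNA signal out of 800, making exclusion 87%. Treat 87% to nearly 100% as a working range until you have checked.

First, prepare your dose series again, alongside DNA-free wells at 1, 2, 5, 10 and 20 mg/L. Keep the HEPES, ethidium, temperature and 15-minute wait identical. Each dose needs its own blank because quenching may change with concentration. These wells will do more for your accuracy than any number of repeats of the original plate.

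Second, measure everything in one run. Call dye alone B, untreated DNA with dye D, each mixture S and its DNA-free counterpart P.

Third, compute the fraction quenched, 1 − P/B. If it stays at zero within error, your original blank was fine.

Fourth, compute residual fluorescence as 100 × (S − P)/(D − B), and subtract that from 100 to get exclusion. B belongs in the denominator because untreated DNA never met the flocculant. Look for a plateau, and extend the doses if there is none.

Finally, verify binding by gel retardation. The blanks cannot fully capture quenching by bound polymer or quenching of intercalated dye, so the percentages remain estimates. Describe them in terms of dye accessibility, and use light scattering if you also want to claim that the DNA has been compacted.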